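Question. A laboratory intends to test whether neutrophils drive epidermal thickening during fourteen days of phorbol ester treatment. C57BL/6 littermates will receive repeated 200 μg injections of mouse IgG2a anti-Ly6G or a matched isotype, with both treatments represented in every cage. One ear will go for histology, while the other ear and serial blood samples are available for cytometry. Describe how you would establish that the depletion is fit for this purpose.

Model answer. Inflammation from repeated injections is an obvious concern, but the isotype group receives the same handling and protein load.

The harder problem is that a cell's function is being inferred from its prolonged absence in a system that can adjust. The remaining populations need not stay at their former sizes. Where one increases and shares functions with the target, the experiment measures the net result of a loss and a gain.

In this case neutrophils are lost and monocytes may be gained. Additional monocytes could sustain thickening and conceal a neutrophil contribution, or shift thickness on their own account. Neither effect is established, but both null and positive results become ambiguous.

Murinized anti-Ly6G can produce essentially complete depletion together with an unexplained monocytosis in blood and skin, so validation must be able to detect increases. Count both cell types in blood before treatment, a day after every injection and immediately before redosing, and in the ear at the endpoint. Omit Ly6G from the gates because the injected antibody blocks staining. Use absolute numbers, since removing a fraction f of leukocytes inflates every other share by 1/(1−f). Report depleted-to-control ratios with confidence intervals narrow enough to exclude a material change.

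Should monocytes rise, repeat with rat 1A8 against its own isotype and verify that they now remain unchanged. Rat antibody can deplete poorly in C57BL/6 mice, so if it fails either requirement, use genetic neutropenia with the same checks.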